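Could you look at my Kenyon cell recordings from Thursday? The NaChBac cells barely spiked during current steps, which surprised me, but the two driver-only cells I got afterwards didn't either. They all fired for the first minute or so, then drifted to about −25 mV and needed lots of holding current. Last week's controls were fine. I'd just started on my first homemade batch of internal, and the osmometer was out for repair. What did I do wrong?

Your new internal is the likely culprit, most probably its osmolarity. Cells that fire at first and then depolarise as they dialyse, in both genotypes, fit that well. I can't see the traces, but from your description I'd exclude Thursday's cells and conclude nothing about NaChBac yet.

1. The osmolarity may be off through a weighing or volume error. Borrow an osmometer and aim for about 265 mOsm, against saline at 275. Swelling suggests the internal is too concentrated, and shrinking suggests it's too dilute.
2. The pH or potassium may be wrong. Check for pH 7.2 to 7.3, adjusted with KOH, and about 140 mM potassium. If you started from aspartic acid, it needs roughly equimolar KOH.
3. An ingredient may be off. Recheck salt forms, EGTA and any added calcium, and add ATP and GTP last, on ice.

The quickest test is to patch driver-only cells with last week's internal, or a borrowed aliquot, then yours in the same prep. If only yours fails, remake it, stopping about 10% short of final volume and diluting to the measured osmolarity before filtering and freezing aliquots. If both fail, make fresh saline and rechloride the wires.

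Check the pipette offset after each cell too, since electrode drift can mimic depolarisation. Return to NaChBac once controls hold for fifteen minutes. If those cells still barely spike despite stable resting potentials and normal input resistance, it's probably real, since days of NaChBac can suppress Kenyon cell firing. Compare spike counts against injected current, scoring slow plateaus separately from fast spikes.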